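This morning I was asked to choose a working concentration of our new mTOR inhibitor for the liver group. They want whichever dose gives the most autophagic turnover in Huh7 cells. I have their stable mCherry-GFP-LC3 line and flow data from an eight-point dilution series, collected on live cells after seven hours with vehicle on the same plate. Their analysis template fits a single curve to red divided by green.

Turnover is what they care about, and that template could reward the wrong dose. Quenching GFP pushes red/green up, but digesting mCherry pulls it back down. By seven hours those losses might nearly match, making a productive dose look weaker than one where degradation stalls.

I therefore need two curves, plus Huh7 cells carrying mCherry-GFP with no LC3 to account for unrelated fluorescence changes. I'll dose both lines together. In each channel I'll divide the treated median by its own plate's vehicle median, then divide the LC3 line's value by the control line's to get R. Autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry).

After at least three independent runs, I'll find the doses where formation exceeds vehicle variation and favour the one with the strongest degradation. It may sit away from the formation peak.

Early mCherry loss isn't a universal finding, so I'll test for it with a starvation time course. Before recommending a dose, I also want bafilomycin A1 to suppress both losses, and LC3 blots with and without it to agree.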